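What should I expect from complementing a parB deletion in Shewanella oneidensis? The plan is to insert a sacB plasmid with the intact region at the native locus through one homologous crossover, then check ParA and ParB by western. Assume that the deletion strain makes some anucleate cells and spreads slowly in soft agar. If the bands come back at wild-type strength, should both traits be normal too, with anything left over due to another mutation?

You may get full rescue, but the bands cannot promise it. Normal bulk protein levels do not prove function in any organism, and your integrant will still contain the vector and duplicated DNA.

In a Pseudomonas aeruginosa parB null, this arrangement can give normal-looking ParA and ParB while leaving motility and segregation defective. Restoring the wild-type locus corrects both. The integrant's failure is a lone, unquantified observation with no established cause, so treat it as something to check in Shewanella.

1. Measure the traits directly in wild type, deletion, integrant and an empty-vector control. Score growth, swimming, anucleate cells and, if you can image them, ParB foci separately from the two blots. Keep medium and growth phase the same throughout.
2. Establish your own anucleate baseline. The frequency can be around 2% in exponentially growing P. aeruginosa mutants in rich medium, but yours may differ. Start with at least 1,000 mutant cells and about 5,000 for strains that look normal. Zero among N cells means a 95% upper bound of about 3/N.
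3. If the added copy restores the traits against the empty-vector control, accept the complementation.
4. If rescue is incomplete, finish the exchange before considering other mutations. This is the step that decides the interpretation, and sacB makes it inexpensive. Grow without vector selection, select the second crossover on sucrose, and identify wild-type loci by PCR and sequencing, since excision can also regenerate the deletion.
5. Repeat the measurements with that revertant beside wild type, deletion and integrant.
6. To see whether the construct causes trouble itself, put it into both wild type and mutant, and compare a few independent clones with their parents for swimming and anucleate cells. Redesign it if it harms the wild type.

A normal revertant places the defect at the locus, though it cannot distinguish loss of ParB from a polar effect. Search the rest of the genome only if the verified revertant is still defective.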